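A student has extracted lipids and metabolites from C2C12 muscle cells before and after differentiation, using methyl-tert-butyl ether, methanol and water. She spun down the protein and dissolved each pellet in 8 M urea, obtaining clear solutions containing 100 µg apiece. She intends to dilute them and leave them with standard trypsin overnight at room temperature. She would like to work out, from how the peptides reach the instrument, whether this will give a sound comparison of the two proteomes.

The pellets have been dissolved in urea, and that determines how much protein the enzyme can reach.

To be identified, a protein must meet trypsin, be cut, and release peptides into the liquid that is collected. Peptide yield is therefore roughly the protein input multiplied by the accessible fraction, the fraction of that digested, and the fraction recovered. Missed cleavages report on cutting among the recovered peptides, but say little about the other factors.

That gap matters when butanol/acetonitrile leaves protein aggregated on silica beads. There, a room-temperature overnight digest can look thoroughly cleaved yet identify about a fifth fewer proteins than heat-stable rapid trypsin at 60 °C. Poor access is the suspected, unproven reason. Here there are no bead-bound aggregates, and the protein is unfolded in solution, so the accessible fraction should be high. Her overnight plan is appropriate, and its steps follow from what trypsin needs.

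1. Disulfide bonds restrict access, so reduce and alkylate with 5 mM TCEP and 20 mM chloroacetamide. Avoid heating, which promotes carbamylation in urea.
2. Concentrated urea impairs trypsin, so add seven volumes of 50 mM Tris at pH 8 to bring it from 8 M to 1 M.
3. Add standard trypsin at 1:50 by mass, which is 2 µg per sample.
4. Allow about 14 hours at room temperature, treating both groups identically.
5. Stop the reaction with enough trifluoroacetic acid to bring the pH below 3, and desalt.
6. Inject equal peptide amounts in randomized order.
7. Review protein and peptide counts, sequence coverage, replicate agreement and missed cleavages.

Because the whole dissolved sample was exposed to the enzyme, she can read a low missed-cleavage rate in the ordinary way, as a sign that digestion went well, and proceed to compare the two cell states.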